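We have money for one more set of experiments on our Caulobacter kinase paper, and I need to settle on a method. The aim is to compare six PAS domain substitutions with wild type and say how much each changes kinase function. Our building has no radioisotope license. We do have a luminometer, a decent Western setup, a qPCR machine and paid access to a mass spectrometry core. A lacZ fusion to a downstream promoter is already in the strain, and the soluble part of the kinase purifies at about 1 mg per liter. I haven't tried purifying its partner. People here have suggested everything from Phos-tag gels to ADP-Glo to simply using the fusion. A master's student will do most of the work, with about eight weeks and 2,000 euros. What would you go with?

I'd measure autophosphorylation on Phos-tag gels, with lacZ as support. A badly weakened kinase can still give full reporter output, which Westerns and replicates won't reveal.

1. Purify the variants, wild type and a phosphoacceptor mutant, with the PAS domain included. Pilot wild type first, unboiled. If bands don't separate, use ATPγS, PNBM alkylation and a thiophosphate ester antibody.
2. Compare initial rates per unit protein in three independent runs. Mutate any receiver domain's aspartate to alanine throughout.
3. Meanwhile, put each allele at the native locus, or in single copy under its own promoter in the null. Include both controls, if viable.
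4. Run Miller assays on exponential cultures on at least three days, including subsaturating stimulus if known. Check abundance by Western, tagging if necessary.

Report both relative to wild type, since the fragment may lack normal regulation. If lacZ alone is defective, add Phos-tag blots of the tagged regulator from unboiled lysates. I'd skip ADP-Glo, which measures ATP turnover rather than transfer, and mass spectrometry, because phosphohistidine is labile.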